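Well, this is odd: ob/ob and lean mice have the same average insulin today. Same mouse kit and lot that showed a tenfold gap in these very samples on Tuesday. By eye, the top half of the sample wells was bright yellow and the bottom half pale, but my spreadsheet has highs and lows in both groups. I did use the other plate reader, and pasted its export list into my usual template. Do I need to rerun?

Probably not. The plate showed a clear split, so the likeliest explanation is that this reader lists wells in a different order (A1, A2, A3 versus A1, B1, C1), and your template has mixed the groups.

- Open the original export and match each OD to your plate map by well ID. If there are no IDs, export again as an 8 by 12 grid.
- Check that the highs now sit where you saw bright yellow.
- Refit the curve, since the standards will have been scrambled too.

If the grid still disagrees with what you saw, check plate orientation and that the read was at 450 nm. Rerun only if you cannot recover a valid read, as the stopped colour is reliable for only about 30 minutes.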